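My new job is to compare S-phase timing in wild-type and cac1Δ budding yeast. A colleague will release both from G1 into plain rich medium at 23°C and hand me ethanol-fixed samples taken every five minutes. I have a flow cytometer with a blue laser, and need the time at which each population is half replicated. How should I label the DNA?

I'll be putting a probe on DNA and calling the resulting timing natural, which gives me pause, because probes can interfere with the structures they mark. This mutant is a case in point. Release into 50 μM EdU can activate its checkpoint and seriously delay replication while wild type carries on, which is why maturation time courses use isotope shifts and CsCl gradients for both.

But interference needs a cell that is still replicating when the probe arrives. Mine will already be fixed, and no stain can change how far they got.

An ordinary DNA dye will do. I'll treat with RNase and proteinase K, stain both strains with SYTOX Green, and gate on single cells. Then I'll read off when mean DNA content is halfway from 1C to 2C.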